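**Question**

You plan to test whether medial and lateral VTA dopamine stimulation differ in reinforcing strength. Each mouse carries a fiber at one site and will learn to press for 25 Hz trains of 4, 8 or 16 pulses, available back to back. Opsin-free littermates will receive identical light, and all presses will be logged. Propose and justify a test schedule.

**Model answer**

Light or heat might itself affect pressing, but the opsin-free littermates control for that.

The subtler issue is that the training task needs little drive to produce peak performance, and a response at its peak cannot register more. Likewise, T cells given abundant peptide can respond normally to cells that have lost antigen-display molecules, probably through saturation. Here both sites could reach a ceiling, probably the mouse's own speed, and be wrongly judged equivalent.

Because immediate re-arming can obscure even a fourfold difference in pulse number, I would test without cues and with a 1 s lockout after train offset. This may not transfer between labs or targets: 3 s can suppress mice, yet rats can manage 20 s intervals. I would therefore pilot 0, 1, 3, 10 and again 0 s, choose a wait that grades the three trains, and compare the sites at that wait.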